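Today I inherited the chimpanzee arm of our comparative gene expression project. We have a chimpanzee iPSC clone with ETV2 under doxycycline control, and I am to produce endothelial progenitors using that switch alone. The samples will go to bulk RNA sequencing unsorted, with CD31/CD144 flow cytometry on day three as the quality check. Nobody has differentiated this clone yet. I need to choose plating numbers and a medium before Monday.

Most people would plate thinly and reach for Advanced DMEM/F12. With human cells driven only by ETV2, that medium leaves most cells unconverted, which would swamp my expression profiles. It contains insulin, and insulin lowers purity. I will plate about 2 million cells per well in six-well plates, rinse once nearly confluent, and feed plain, insulin-free DMEM/F12 with 1 µg/mL doxycycline daily for 72 hours. Human cultures can exceed 95% purity this way, while losing cells. I cannot assume chimpanzee cells will match, so I will first check purity and recovery in both media at 1–3 million per well.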